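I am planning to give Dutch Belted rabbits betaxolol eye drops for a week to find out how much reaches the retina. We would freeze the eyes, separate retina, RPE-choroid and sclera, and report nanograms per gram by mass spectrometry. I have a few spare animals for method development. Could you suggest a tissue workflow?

A quick dissection could credit the retina with betaxolol that belongs to the pigmented layer beneath it. This drug binds melanin, and if RPE-choroid is a hundred times richer, 1% carryover doubles your answer.

Brief formalin fixation gives almost pigment-free retina in rats, so adapt that for your rabbits.

1. Collect any ocular fluids first.
2. Immerse the globe in 10% neutral buffered formalin at room temperature. Rat eyes take 2 mL for 90 minutes. Scale up the volume and use that time as a starting point.
3. Remove the anterior tissues and vitreous, lift out the retina, pick away dark specks and reject badly stained pieces.
4. Strip RPE-choroid from sclera, which will keep some pigment and read high.

Fixation can lower concentrations, by half for some drugs in albino rats. In about three dosed spares, fix one eye and dissect its partner fresh, leaving both posterior segments whole. Compare weights and betaxolol amounts, and assay the spent fixative. Then fix the study eyes and report approximate retinal concentrations alongside the bias you measured.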